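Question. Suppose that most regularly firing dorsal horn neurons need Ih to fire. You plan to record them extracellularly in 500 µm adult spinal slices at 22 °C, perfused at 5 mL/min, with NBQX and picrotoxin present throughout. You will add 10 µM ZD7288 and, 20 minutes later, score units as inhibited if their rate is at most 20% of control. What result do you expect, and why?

Model answer. One might fear that the drug will silence units by removing their excitatory input, but fast synaptic drive is already blocked.

The weakness is that each unit gets a single verdict, at a time suited to faster preparations. Until a slow process has run its course, it cannot be told from one that will never happen. An enzyme inhibitor that takes hours to become irreversible, probably because its permanent bond forms late, is likewise called reversible if it is diluted away too soon.

Here the slow process is block of the current. In thick, cool spinal slices, 10 µM ZD7288 can take 70–90 minutes to remove nearly all Ih, probably in part because it reaches deep cells slowly, even with rapid bath exchange. At 20 minutes, a dependent neuron may retain enough current to fire. I therefore expect fewer inhibited units than there are dependent ones, although I cannot say how many fewer. The experiment could wrongly suggest that Ih matters little.

I would extend the application to 90 minutes and measure firing during minutes 85–90, with equally long vehicle recordings to reveal rundown. Since that duration is only a starting point, I would also voltage-clamp a few neurons at the same depth, temperature and flow, evoking Ih with 1.5-second steps from about −60 to −130 mV. A steady firing rate cannot show that block is complete, so I would plot 1 − I(t)/I(baseline) and set the exposure where it flattens close to one.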